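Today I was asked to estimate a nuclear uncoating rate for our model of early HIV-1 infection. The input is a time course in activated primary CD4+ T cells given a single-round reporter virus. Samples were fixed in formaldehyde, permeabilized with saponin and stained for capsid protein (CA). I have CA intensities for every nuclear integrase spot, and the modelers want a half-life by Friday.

A quick fit would mistake CPSF6 hiding CA for uncoating. Unlike HeLa-derived cells, these cells need both PF74 and methanol. I need fresh samples given 15 µM PF74 for 2 hours at 37°C, then formaldehyde fixation and 10 minutes of ice-cold methanol. I will pilot neither, each and both, find the shortest effective pulse, and check for nuclear spot loss against DMSO. Even then, brightness cannot establish integrity. Since PF74 can open capsids, expose DNA and relocate complexes, the uncoating rate itself needs higher-resolution imaging of drug-free cells.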